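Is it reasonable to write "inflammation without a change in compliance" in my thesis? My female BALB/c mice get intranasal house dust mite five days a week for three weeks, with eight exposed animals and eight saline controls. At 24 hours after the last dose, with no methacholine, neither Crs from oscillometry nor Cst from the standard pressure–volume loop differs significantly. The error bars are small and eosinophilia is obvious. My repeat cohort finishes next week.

Those readings cannot support that sentence. In this model, Crs typically falls by only about 3% and Cst by about 6%, which eight mice per group will usually miss. The same lungs can be about 35% less compliant when measured over their full range from a degassed state. Small error bars on Crs place no limit on that loss.

Next week, keep your timing and add a terminal maneuver after the usual recordings. Give the deeply anesthetized mouse pure oxygen for about five minutes, and block the airway for another five. Slowly inflate to 40 cmH₂O, then bring the pressure down to −10 cmH₂O. Divide the volume change by the pressure change along the straight deflation segment, around 3–7 cmH₂O, identically for every mouse. Make this value, C, your main outcome. Your group size should be ample, provided there are no leaks and degassing is complete.

For the first cohort, state only that oscillometry and partial loops found no difference. If C turns out lower, avoid calling it remodeling, since fluid in the airspaces could also explain it.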